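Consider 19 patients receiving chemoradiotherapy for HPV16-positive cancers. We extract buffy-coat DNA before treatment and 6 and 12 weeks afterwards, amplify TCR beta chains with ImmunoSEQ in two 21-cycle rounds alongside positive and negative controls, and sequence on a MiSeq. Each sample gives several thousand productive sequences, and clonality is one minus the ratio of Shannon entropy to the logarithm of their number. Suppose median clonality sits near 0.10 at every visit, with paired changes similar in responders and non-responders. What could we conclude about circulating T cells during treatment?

If the apparent stability proved wrong despite clean controls, the likeliest unseen step would be sampling. Amplification controls cannot show how many T cells each buffy coat contributed. Chemoradiotherapy commonly depletes lymphocytes, so later samples could yield fewer distinct clonotypes, shifting the score and perhaps masking expansion.

That effect is probably small here. Entropy and the logarithm of clonotype number tend to fall together, and the logarithm changes slowly. As a rough illustration, halving recovery from 6,000 to 3,000 clonotypes moves the denominator from 8.7 to 8.0. If the gap between observed and maximum entropy stays constant, clonality moves from 0.10 to about 0.11. Sampling can alter that gap too, but serious distortion is mainly expected with very sparse or widely unequal samples, whereas all these yield several thousand sequences. Concealing substantial expansion would also require an opposing bias of matching size at both follow-ups. Downsampling to a common depth could confirm this, but is unlikely to change the result.

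The reasonable conclusion is that the sampled circulating repertoire remained broadly polyclonal, with no evident overall shift towards dominant clones at 6 or 12 weeks and no detected association between clonality change and response in these 19 patients. Because the score describes the evenness of clone frequencies, it does not establish that T-cell numbers or clone identities were preserved. Rare HPV16-specific clones could still have expanded, in blood or tumour, without appreciably moving it.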